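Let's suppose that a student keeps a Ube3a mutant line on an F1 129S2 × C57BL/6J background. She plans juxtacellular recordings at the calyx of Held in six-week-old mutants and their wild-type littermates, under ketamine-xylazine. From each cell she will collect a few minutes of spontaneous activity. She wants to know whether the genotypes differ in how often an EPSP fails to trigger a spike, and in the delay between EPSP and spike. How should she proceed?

Both of her measurements come from spontaneous events, and that is the detail that settles the design. An auditory physiologist pays attention to it because these hybrids are a poor choice for a neighboring experiment. As anesthetized young adults, they fire at around 60 Hz in silence, and their calyces weaken very little during sound. Someone who wanted to follow recovery from sound-evoked depression would have almost nothing to follow, and should use young C57BL/6J mice.

Our student, however, never needs a sound to weaken the synapse. Every spontaneous EPSP either triggers a spike or fails to, and every success has a delay. These measures can reveal genotype differences on either background, so the ordinary approach is right.

Here is how it goes. First, she anesthetizes mutants and littermates in the same way and holds their body temperature steady, with the genotypes coded so that she works blind. Second, she finds a principal neuron, recognizing it by its complex waveform, in which a small prespike from the calyx precedes the EPSP and the postsynaptic spike. Third, she records her few minutes in silence.

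Fourth, she detects every EPSP and marks whether a spike followed, using the same criteria throughout. The failure percentage is 100 times the number of EPSPs without a spike, divided by the total number of EPSPs. Fifth, for each success, she measures the time from EPSP to spike between fixed landmarks, such as the steepest rise of each, and averages those times within the cell.

Finally, she breaks the code and compares the genotypes on both measures, allowing for the fact that several cells come from each mouse. A mixed model with mouse as a random effect will do that. She should keep her hybrids and start recording.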